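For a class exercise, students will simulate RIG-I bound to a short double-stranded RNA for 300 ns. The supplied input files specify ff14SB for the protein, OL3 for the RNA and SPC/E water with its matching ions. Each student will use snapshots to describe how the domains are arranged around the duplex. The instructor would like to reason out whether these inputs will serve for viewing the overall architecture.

Snapshots show architecture provided the simulated forces preserve the fold, and those forces depend partly on water. Preservation fails for some RNA-bound proteins in polarizable O3P with ff19SB/OL3 within hundreds of nanoseconds, and for some intricate RNAs and the L1 stalk interface in microsecond OPC runs. These inputs instead specify ff14SB/OL3 in SPC/E, the reference against which such damage is judged. That combination keeps overall folds for several hundred nanoseconds, which covers the exercise. It follows that the water needs no change, and the class should run the files as supplied.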